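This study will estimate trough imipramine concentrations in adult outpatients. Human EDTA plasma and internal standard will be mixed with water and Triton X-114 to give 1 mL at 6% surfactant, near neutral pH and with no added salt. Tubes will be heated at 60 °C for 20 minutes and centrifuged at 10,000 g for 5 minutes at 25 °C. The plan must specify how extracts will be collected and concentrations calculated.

The aqueous layer will be decanted, and the viscous phase at the bottom will be kept. Pouring falls short when aqueous liquid also lies beneath the surfactant, as can happen with 20–30% (w/v) ammonium acetate near neutral pH. That lower liquid stays behind, adding to the apparent volume and diluting the extract. These mixtures contain no added salt, so they form two layers with the surfactant underneath, and decanting is sufficient.

Each retained extract will be mixed with 500 µL of ethanol and analysed by liquid chromatography. Calibrators, blanks and quality controls will be prepared in drug-free EDTA plasma and taken through the same heating, centrifugation and pouring steps.

The ratio of the imipramine peak area to the internal standard peak area will be fitted against calibrator concentration. Each patient's concentration will be calculated as (ratio − intercept)/slope and reported when the batch's controls meet the laboratory's acceptance limits.

No further separation step is needed, and all extracts will be collected by decanting alone.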